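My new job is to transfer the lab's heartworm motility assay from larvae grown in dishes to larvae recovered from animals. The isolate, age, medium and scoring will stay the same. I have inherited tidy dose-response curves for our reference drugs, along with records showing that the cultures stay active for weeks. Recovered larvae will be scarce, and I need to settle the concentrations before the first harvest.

Weeks of movement do not tell me that those cultures developed normally. Dish-grown L4 are stunted and can be far more drug-sensitive, so bracketing their IC50 could miss the new curve completely. I will keep one dose near the old value and concentrate the others higher, reaching 300–1,000 times that value wherever solubility allows. For moxidectin, that means going to at least 100 µM and expecting a midpoint in the tens. The evidence is limited and drugs may differ, so cultured larvae will run alongside to show each actual shift.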